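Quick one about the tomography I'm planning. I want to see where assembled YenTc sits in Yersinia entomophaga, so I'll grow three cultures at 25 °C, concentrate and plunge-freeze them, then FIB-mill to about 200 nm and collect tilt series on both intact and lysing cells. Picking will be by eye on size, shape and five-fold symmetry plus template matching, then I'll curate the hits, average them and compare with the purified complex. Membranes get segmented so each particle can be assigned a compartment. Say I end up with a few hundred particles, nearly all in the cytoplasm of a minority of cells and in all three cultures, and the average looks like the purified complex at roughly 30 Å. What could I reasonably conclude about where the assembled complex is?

The first thing I'd weigh is whether the particles really are YenTc. Picking by resemblance and then curating can produce an average that looks like the template even from noise, so the 30 Å match isn't wholly independent evidence. But YenTc is a distinctive complex of more than two megadaltons, large enough to see individually in good 200 nm lamellae. To overturn the localisation, most of your picks would have to be wrong. Noise or ribosomes mistaken for toxin should turn up in nearly every cell, whereas yours concentrate in a minority across three cultures. Another complex confined to that subpopulation would also have to share YenTc's size, shape and symmetry, which is unlikely. Alignment from a featureless reference without imposed symmetry, or a toxin deletion strain, would strengthen the identification.

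I'd also consider whether lysis has moved the particles, since compartments become ambiguous once membranes rupture. Your intact cells address that. Provided a good share of the particles lie within a continuous inner membrane, redistribution can't explain them, and a complex this size is easy to place relative to that membrane.

Finally, concentrating the cells discards most free toxin with the supernatant, and milling samples only a slice of each cell. That could hide a large released pool and makes the fraction of positive cells approximate, but it wouldn't create cytoplasmic particles.

You could reasonably conclude that, under these growth conditions, cell-associated assembled YenTc lies predominantly in the cytoplasm of a subpopulation of cells. Its presence in intact cells supports assembly there before release. Report intact and lysing cells separately, and leave open how much is in the medium and whether a rare or brief envelope-associated stage exists. The images would be consistent with release by lysis, though they wouldn't prove that route on their own.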